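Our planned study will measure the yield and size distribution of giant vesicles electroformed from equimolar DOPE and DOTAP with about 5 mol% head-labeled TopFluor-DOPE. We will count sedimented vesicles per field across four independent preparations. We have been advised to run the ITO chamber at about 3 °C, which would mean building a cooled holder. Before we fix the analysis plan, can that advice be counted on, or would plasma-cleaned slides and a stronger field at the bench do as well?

Yes, it can be counted on for this composition. Cooling makes giant unilamellar vesicles form, and a further increase in AC amplitude with three hours of swelling provides enough to work with. At the bench, plasma cleaning and a stronger, faster field produce just a few multivesicular objects that fail to sediment. The reason cooling works is unsettled, but the plan does not depend on it.

Build the holder and use it from the outset. Spread 15 µL of lipid at roughly 1 mg/mL on nitrogen-plasma-cleaned ITO, dry it under vacuum for 15 minutes, assemble with a 1 mm spacer, and fill with 150 mM sucrose. Keep the chamber at 3 ± 1 °C for all three hours, at a higher frequency than for DOPC.

Count in osmotically matched glucose after 30 minutes of settling at 20 °C, on glass coated with 1 mg/mL avidin for 10 minutes. Include vesicles with ring-like bright domains, which are normal here. Increase the amplitude between pilot runs until the count is sufficient, then fix that setting for all four preparations.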